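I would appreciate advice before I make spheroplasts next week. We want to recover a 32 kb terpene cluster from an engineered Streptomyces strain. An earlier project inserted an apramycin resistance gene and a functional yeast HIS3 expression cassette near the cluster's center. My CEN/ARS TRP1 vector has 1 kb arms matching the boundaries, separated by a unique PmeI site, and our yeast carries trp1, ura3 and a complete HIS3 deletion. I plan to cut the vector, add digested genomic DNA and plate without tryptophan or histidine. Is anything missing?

Your vector is suitable as it stands. Long arms run into trouble when the plates select only for the backbone, because vector that recloses by end joining then grows as well as a real capture and usually outnumbers it. The remedy in that case is to put a whole ADH1 promoter–URA3 cassette between the arms, cut between promoter and gene, and kill reclosed vector with 5-fluoroorotic acid.

Your target carries HIS3, however, and you are selecting for it. A cell with empty vector cannot grow without histidine, so counter-selection would only duplicate what your plates already do. Go ahead as follows.

1. Confirm that your boundaries take in the entire upstream regions of the first and last genes. Losing part of an activator's promoter can leave a complete cluster inactive.
2. Pick an enzyme that releases the cluster and both arm sequences on one fragment. Use the engineered sequence for this, because the inserted markers may have added sites.
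3. Verify that the arms have the same order and orientation as in the chromosome.
4. Digest the genomic DNA, handling it gently to avoid shearing, and open the vector fully with PmeI.
5. Add 0.1–0.2 µg vector and 2–4 µg genomic digest to the spheroplasts. Plate in sorbitol regeneration agar lacking both tryptophan and histidine.
6. Run two controls. Cut vector alone should give essentially nothing on those plates. Uncut vector on plates lacking only tryptophan will show whether the spheroplasts are competent.
7. Screen whatever grows by PCR across both vector junctions and within the cluster. Growth shows that HIS3 is present, but does not prove that everything around it is intact.
8. Recover positive plasmids in E. coli and compare their restriction patterns with your map.

Do not be discouraged by sparse plates, since your selection removes the empty clones that would otherwise fill them.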